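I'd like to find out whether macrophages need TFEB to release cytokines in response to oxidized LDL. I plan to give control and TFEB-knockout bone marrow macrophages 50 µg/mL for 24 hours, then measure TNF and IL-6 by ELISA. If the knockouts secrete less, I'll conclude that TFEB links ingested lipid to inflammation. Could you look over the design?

Weak secretion could simply mean less lipid inside. TFEB/TFE3 double-knockout fibroblasts can gain no detectable cholesterol from oxidized cholesteryl ester liposomes. They may admit little, or they may dispose of it faster. Labs disagree about uptake, and macrophages might behave differently, so test yours.

At 24 hours, estimate loading as treated minus vehicle cholesterol per milligram of protein. If the gains agree, keep 50 µg/mL. If the knockouts gain less, try higher doses and several exposure times, each with its vehicle control. Assign TFEB a role after ingestion only if secretion still differs at matching loads.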